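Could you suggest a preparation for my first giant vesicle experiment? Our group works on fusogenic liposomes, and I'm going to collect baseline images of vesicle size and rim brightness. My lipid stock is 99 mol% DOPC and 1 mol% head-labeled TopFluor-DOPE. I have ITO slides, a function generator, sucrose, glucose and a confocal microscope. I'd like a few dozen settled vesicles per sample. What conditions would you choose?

Use ordinary room-temperature electroformation. The mixture that needs special handling is DOPE/DOTAP with about 5 mol% of that same head-labeled dye. It gives no usable GUVs uncooled, even with plasma cleaning and a stronger, faster field, and it needs three hours at about 3 °C with a raised amplitude. Your stock is DOPC with 1 mol% dye, for which the usual protocol is right.

1. Clean the ITO slides by your normal procedure, and find the conducting faces with a multimeter so that you coat the correct sides.
2. Spread a thin, even film of lipid. About 15 µL at roughly 1 mg/mL is a reasonable amount.
3. Dry the film under vacuum to remove the solvent.
4. Assemble the slides with their conducting faces inward around a 1 mm spacer. Fill the chamber with 150 mM sucrose, avoiding bubbles.
5. Leave the chamber on the bench, shielded from light, and apply your lab's standard DOPC field. A sine wave of around 10 Hz and 1 to 2 V for one to two hours is typical.
6. Withdraw the suspension slowly with a wide-bore tip, since giant vesicles are easily damaged by shear.
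7. Add it to osmotically matched glucose in your observation chamber. Allow about half an hour for the denser, sucrose-filled vesicles to reach the bottom.
8. Focus on the equator of each vesicle and record its diameter and rim intensity. Keep the laser power and detector gain fixed, so that brightness can be compared between samples.

You can fit preparation and imaging into a single day. Set up the chamber at room temperature in the morning, and book the confocal for the afternoon.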